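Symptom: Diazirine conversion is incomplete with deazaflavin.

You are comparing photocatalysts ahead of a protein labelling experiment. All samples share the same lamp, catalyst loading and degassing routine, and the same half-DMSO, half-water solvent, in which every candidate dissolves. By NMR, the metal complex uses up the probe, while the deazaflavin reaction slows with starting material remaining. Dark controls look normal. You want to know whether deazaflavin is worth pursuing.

**Likely cause:** The solvent is costing you catalyst. Photoexcited deazaflavin makes dimethyl sulfone from DMSO, which accelerates its own breakdown. Identical conditions can therefore give an unfair ranking.

**Remedy:** Move deazaflavin into phosphate-buffered saline at pH 7.4, allowing only the DMSO that arrives with the stocks.

1. Dilute each stock a hundredfold to reach 100 µM diazirine and 10 µM catalyst, with 2% DMSO in total.
2. Bubble argon through the sealed vials for 10 minutes.
3. Expose them to 450 nm light for 1, 2, 5 and 15 minutes.
4. Add a fluorinated standard and measure the loss of diazirine by ¹⁹F NMR relative to a dark sample.

Leave a hydrophobic competitor in the mixed solvent, or substitute a water-soluble analogue to compare both in buffer.

**Confirmation:** In the original mixture, look for diminished catalyst absorbance after irradiation and a dimethyl sulfone ¹H signal near 3.1 ppm.

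**Limits:** Evidence for the size of this effect is sparse, and no DMSO cutoff is known. If you need more than 2%, test that level alongside a 2% sample.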